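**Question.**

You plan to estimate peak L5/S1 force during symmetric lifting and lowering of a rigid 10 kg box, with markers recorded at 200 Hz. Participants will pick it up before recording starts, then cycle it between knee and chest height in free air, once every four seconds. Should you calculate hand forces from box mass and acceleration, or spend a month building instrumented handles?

**Model answer.** Sampling too slowly is no concern, since 200 Hz easily captures a four-second cycle.

The calculation does prescribe who bears the load, and a false prescription contaminates everything solved from it. In ordinary lifts, a shelf bears some weight near pickup and placement. Spinal peaks in the first and last quarters can then be up to about 25% high and shifted towards those events. Labs report mixed results, so such lifts need checking against measured hand forces or the maximum pelvis residual.

That error requires a second support, however, and this box touches only the hands throughout recording. Newton's second law therefore gives their total force, and symmetry divides it.

Use the calculation. Give each hand F = −(m/2)(a − g), with m = 10 kg, box acceleration a and gravity vector g, and report each cycle's peak.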